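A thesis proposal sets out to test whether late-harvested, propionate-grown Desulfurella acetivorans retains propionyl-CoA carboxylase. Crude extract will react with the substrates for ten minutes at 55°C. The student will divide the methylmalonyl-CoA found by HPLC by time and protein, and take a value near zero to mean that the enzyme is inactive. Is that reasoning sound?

A verdict of inactivity would confuse product remaining with product made. Accounting for every molecule gives:

**Made = remaining + converted onward + hydrolyzed or otherwise lost.**

The peak supplies only the first term on the right. It approximates production only when the others are small, and it must also exceed the detection limit.

These extracts can yield labeled free methylmalonate from [¹³C]bicarbonate while showing little thioester. That scant evidence fits either substantial hydrolysis or very little production, so neither can be assumed.

To isolate loss, set production to zero by omitting propionyl-CoA, and supply 0.1 mM methylmalonyl-CoA. Incubate at 55°C with and without extract, quenching cold at 0, 1, 5 and 10 minutes. Then:

**Fraction surviving = methylmalonyl-CoA at time t ÷ methylmalonyl-CoA at time zero.**

Equal declines imply chemical breakdown. Measure succinyl-CoA and free CoA too, and identify the products of any extract-dependent decline.

If onward conversion dominates, follow succinyl-CoA or succinate. If hydrolysis dominates or sensitivity is lacking, labeled methylmalonate by GC-MS is a reasonable, unproven first choice. Use the proposed calculation only when survival is high and formation is linear with time and protein.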